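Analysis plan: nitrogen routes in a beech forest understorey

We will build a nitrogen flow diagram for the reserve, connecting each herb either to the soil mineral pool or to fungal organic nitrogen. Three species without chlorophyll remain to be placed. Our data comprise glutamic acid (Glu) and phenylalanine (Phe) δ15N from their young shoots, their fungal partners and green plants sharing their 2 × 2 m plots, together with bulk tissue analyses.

The customary first move would be to compute trophic position and connect everything near 1 to the mineral pool. That could erase real fungal links. Fungi elevate Glu, and plants feeding on them leave it nearly unchanged while elevating Phe some 10–20‰, so the gap between the two resembles an autotroph's.

We will therefore assign links as follows.

1. Within plots, we will subtract the autotroph mean from each target value, treating Glu and Phe as separate responses.
2. We will likewise subtract the partner fungus's values from the target's.
3. We will draw a fungal link where both amino acids stand clearly above the spread of autotrophs and Phe has gained more than Glu over the fungus.

Species without enrichment will remain unresolved, since inorganic uptake can dilute the signal. The criteria have a narrow evidence base, so we will compare assignments with bulk δ13C, δ15N and nitrogen concentration. Links will be provisional pending tracer work, and unweighted, because enrichment does not measure dependence.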